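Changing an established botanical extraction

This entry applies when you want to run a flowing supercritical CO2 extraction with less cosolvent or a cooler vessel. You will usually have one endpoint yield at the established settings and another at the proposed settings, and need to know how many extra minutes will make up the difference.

1. Collect timed fractions at both settings for at least twice the normal duration. Weaker conditions may level off low or nearly catch up, and endpoints cannot distinguish these outcomes.
2. Plot cumulative yield against solvent used, both per gram of plant, and estimate each plateau separately. Assuming a common ceiling can greatly overstate recovery.
3. Extend the run only if the weaker curve is still climbing. Once it has flattened, doubling the time adds roughly a tenth.
4. Confirm a low plateau by re-extracting the residue at the stronger settings, because findings vary between laboratories.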